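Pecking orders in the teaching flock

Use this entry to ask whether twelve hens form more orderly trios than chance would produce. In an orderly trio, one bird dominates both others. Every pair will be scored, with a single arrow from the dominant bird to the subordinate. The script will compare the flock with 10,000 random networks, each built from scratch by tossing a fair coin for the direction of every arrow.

1. Run the script once. Motif p-values can vary widely between runs when each network is made by switching edges in the previous one, but fresh coin tosses give independent networks.
2. Count the orderly trios. Every network has 220 connected trios, so testing their share would give the same answer.
3. Find b, the number of random networks with at least the flock's count, because the question concerns an excess.
4. Report (b + 1)/10,001 as the p-value for the flock.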